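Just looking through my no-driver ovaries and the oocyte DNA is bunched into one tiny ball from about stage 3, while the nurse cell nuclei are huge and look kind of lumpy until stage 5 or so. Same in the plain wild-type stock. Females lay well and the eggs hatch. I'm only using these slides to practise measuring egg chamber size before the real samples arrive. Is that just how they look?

Yes, that's just how they look. The tiny ball is the karyosome, which forms around stage 3 as the oocyte's meiotic chromosomes pack together. The nurse cell nuclei are huge because they replicate their DNA without dividing, and lumpy because the copies initially stay bundled. They go through a five-blob appearance around stages 4 to 5, then disperse by about stage 6.

Your slides are fine for practice, and this is a good time to settle on a routine:

1. Check the image calibration for the objective you're using.
2. Choose intact chambers lying flat, with both poles in focus, and measure at the widest central plane.
3. Trace the outer edge of the follicle cells, excluding the stalk and muscle sheath. Record area, length and width, and save the outlines in Fiji's ROI Manager.
4. Stage by morphology as far as possible, since your real samples may differ in size. Useful landmarks are yolk appearing at stage 8, border cell migration at stage 9 and the oocyte filling half the chamber at stage 10.
5. Remeasure about ten chambers on another day to check that you agree with yourself within a few percent.

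For the real samples, match female age and yeast feeding, and use coverslip spacers, because squashed chambers look larger.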